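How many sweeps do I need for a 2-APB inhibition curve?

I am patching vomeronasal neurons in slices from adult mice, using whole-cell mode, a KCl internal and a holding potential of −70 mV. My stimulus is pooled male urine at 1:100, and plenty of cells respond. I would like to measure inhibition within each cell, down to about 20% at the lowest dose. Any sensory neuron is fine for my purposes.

Best answer: Averaging urine sweeps is the usual route, but the response is only a few picoamperes, so a 20% change disappears into noise. Switch to 10 nM 17β-estradiol 3,17-disulfate (E1050) and search the apical layer. Only around one cell in ten responds, sometimes far fewer, but responders can give roughly 500 pA, making your smallest effect about 100 pA. That amplitude has limited support, so verify it in your mice. Then calculate 1 − I(drug)/I(control) per cell, choosing n sweeps per condition so that the trial-to-trial coefficient of variation times √(2/n) stays below 0.07.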